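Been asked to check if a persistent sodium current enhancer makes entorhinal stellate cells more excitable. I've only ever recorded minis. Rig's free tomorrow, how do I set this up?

Use whole-cell current clamp with a potassium gluconate internal, and leave out the TTX and any caesium from your mini recipes. Record at 32 to 34 °C in medial entorhinal layer II, identifying stellates by their prominent sag. Block synapses with 10 µM NBQX, 50 µM D-AP5 and 100 µM picrotoxin.

Balance the bridge, wait five minutes, note resting potential, then hold near −65 mV. Give one-second steps from −200 to +400 pA in 25 pA increments, plus a slow ramp. Repeat after ten minutes of drug and after washout, comparing rheobase, threshold and spike counts. Aim for about ten cells across several animals, one per slice, with interleaved vehicle controls.

Long steps can miss effects in CA1, and perhaps in stellates. If nothing changes, omit the blockers, fix a synaptic stimulus at 50% spike probability, and see whether the drug raises it.

Flush or replace the tubing first, since leftover TTX could hide the effect.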